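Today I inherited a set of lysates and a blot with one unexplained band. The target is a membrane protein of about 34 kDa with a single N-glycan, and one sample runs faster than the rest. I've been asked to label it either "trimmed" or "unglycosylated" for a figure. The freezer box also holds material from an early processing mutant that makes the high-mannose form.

What would the smallest remnant look like? One GlcNAc adds about 0.6% to the mass, so I'm tempted to call it invisible. But gels also respond to shape, charge and bound SDS, and that one sugar can lift such a band noticeably. The evidence is slim, so I need my own check.

I'll split the mutant material three ways: no enzyme, Endo H to leave one GlcNAc, and PNGase F to leave nothing. I'll denature in 1% SDS without heat if it aggregates, add nonionic detergent ahead of PNGase F, and digest fully. The two digests must be neighbors, lightly and evenly loaded, with my mystery sample next to PNGase F.

If Endo H repeatedly gives the higher band, I can read the unknown. Level with PNGase F favors no glycan, and just above favors trimming. If the digests coincide, position justifies neither label.

I'll also give the unknown PNGase F. A drop would confirm glycan, but staying put wouldn't exclude it, since a lone GlcNAc resists cleavage.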